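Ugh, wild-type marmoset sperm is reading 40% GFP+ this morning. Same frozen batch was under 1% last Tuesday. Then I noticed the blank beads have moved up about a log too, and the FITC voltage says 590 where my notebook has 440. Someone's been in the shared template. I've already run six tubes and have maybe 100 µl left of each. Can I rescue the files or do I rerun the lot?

You can probably rescue them. The voltage change explains both the beads and the wild type, since going from 440 to 590 can easily give a log more signal. Your negatives have slid into the old GFP gate.

Keep the remaining samples dark and open the files first. Gate on sperm and singlets, then redraw the GFP gate on today's wild type, leaving the same small tail as last Tuesday. Next, check your brightest sample for events piled against the top of the FITC axis. If everything is on scale and the populations separate, the percentages are usable. Even clipped positives can be counted if they're clearly clear of the negatives, though their brightness is lost. Don't compare raw intensities with last week's.

Check the other voltages, threshold and compensation against Tuesday's file too, as FITC may not be the only change. If you have a viability dye or another colour, the old compensation won't hold, so run single stains at today's settings and recompensate offline.

I'd only rerun if saturation spoils the separation or compensation, a changed threshold has cut out sperm, or you need intensities comparable between days. In that case, restore Tuesday's settings, confirm that the beads return to their usual position, and run the wild type first. It should be back under 1%. If it stays high with normal beads, flush and try a fresh aliquot, since carryover or deteriorating sperm would be the next suspects. Your 100 µl should be enough at a low flow rate, and you can top up with buffer if the probe needs more depth. Decide soon if they're unfixed, because thawed sperm won't improve on the bench.

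Afterwards, save a private copy of the template and check the beads before loading anything precious.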